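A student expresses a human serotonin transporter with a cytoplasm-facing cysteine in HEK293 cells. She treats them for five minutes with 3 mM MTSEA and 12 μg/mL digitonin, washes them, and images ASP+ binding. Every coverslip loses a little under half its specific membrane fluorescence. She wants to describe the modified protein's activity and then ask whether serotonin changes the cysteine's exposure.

Question 1. Can she conclude that the modified transporter keeps about half its binding?

Answer. She cannot. Observed inhibition is the product of the proportion modified and the proportional loss per modified transporter. The surviving signal could come entirely from protein that never reacted. With too little detergent, MTSEA can fail to reach a cytoplasmic site even at millimolar concentrations, although it is considered permeant. Agreement among coverslips shows only that her conditions are reproducible.

Question 2. Which experiment would settle the matter?

Answer. She should collect MTSEA curves spanning 1 μM to 5 mM at, for example, 0, 10, 15, 25, 35, and 50 μg/mL digitonin. After each five-minute treatment, she washes and images with 10 μM ASP+, excludes intracellular fluorescence, and subtracts the signal remaining with 10 μM fluoxetine. Each curve is scaled to cells that received the same digitonin but no MTSEA, which separates detergent effects from modification.

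She then selects the least digitonin that produces maximal inhibition while sparing binding. At that dose, detergent alone should almost abolish APP+ accumulation but leave more than about half the ASP+ fluorescence, confined to the membrane. No dose is established for all cells, so she must see this pattern in hers. A true partial effect becomes credible only when further increases in both detergent and reagent add no inhibition.

Question 3. How should she then test serotonin?

Answer. At the selected dose, she finds the MTSEA concentration giving half-maximal inhibition and calculates k = ln(2)/(300 s × IC50), with IC50 in molar units. She does the same for the parent lacking the cysteine, whose rate must be much lower. She then repeats the mutant curve with serotonin in NaCl buffer during modification only, washing all samples into a common buffer before imaging. An increase over NaCl buffer alone suggests that serotonin favors opening of the cytoplasmic pathway.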